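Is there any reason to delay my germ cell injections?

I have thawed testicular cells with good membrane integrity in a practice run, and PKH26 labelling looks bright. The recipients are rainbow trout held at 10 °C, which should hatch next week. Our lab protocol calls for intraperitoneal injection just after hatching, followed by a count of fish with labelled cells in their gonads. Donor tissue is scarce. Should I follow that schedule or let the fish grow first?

Follow your schedule and inject the newly hatched fish.

There are recipients for which waiting pays. In Senegalese sole, the youngest injectable larvae take up germ cells poorly, and success is more than twice as likely at the onset of metamorphosis, about ten days after hatching at 22 °C. It then falls again. With sole you would aim for that stage, and with an unfamiliar metamorphosing species you would compare stages before spending scarce tissue.

Your recipients, however, are rainbow trout. They hatch as comparatively well-developed alevins and have no flatfish metamorphosis to wait for. The period around hatching is already the established time for intraperitoneal germ cell transplantation in this species. Donor cells can migrate to the developing gonads then, and colonisation becomes less likely as the fish grow older.

Thaw and label the cells when the alevins are ready, and use the dose in your trout protocol. Keep uninjected siblings to check autofluorescence and ordinary losses. Report the fraction of examined fish with labelled cells in their gonads, with survival given separately.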